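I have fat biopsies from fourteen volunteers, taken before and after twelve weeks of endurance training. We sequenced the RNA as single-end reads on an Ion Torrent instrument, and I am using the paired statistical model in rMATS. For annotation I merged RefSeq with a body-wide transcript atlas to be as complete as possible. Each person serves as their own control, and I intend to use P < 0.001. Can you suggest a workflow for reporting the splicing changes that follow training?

Run the analysis with two annotations, and verify both paths of each event you report. Pairing controls for differences between people, but rMATS still takes its templates from your GTF, whatever the sequencer. Atlas isoforms absent from fat can lengthen the significant list considerably, adding real changes along with structures your biopsies lack. Some of the latter can survive your cutoff, since it tests only whether counts change.

Keep the BAM files fixed and make a second GTF of isoforms supported before or after training. Prune gently, or you will lose real events. Match the results by coordinates, allowing the two paths to exchange labels, and mark calls found only with the merged file.

Next, look for each whole path in adipose long reads or other independent tissue evidence. Failing that, pool both visits and demand split reads on every defining junction. Count a cassette exon's two inclusion junctions individually, because their sum can conceal a zero. Keep marked calls that pass.

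Give the unsupported share of significant calls for each GTF, and see how it moves with minimum read count. This screening has not been formally validated, so test your headline events by RT-PCR.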